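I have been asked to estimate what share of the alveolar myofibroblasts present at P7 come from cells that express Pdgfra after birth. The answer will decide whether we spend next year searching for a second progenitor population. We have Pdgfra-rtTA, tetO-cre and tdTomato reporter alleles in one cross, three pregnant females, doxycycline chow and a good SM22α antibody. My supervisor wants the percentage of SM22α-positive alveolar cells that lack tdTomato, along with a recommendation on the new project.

The natural first move is to put the dams on doxycycline chow when they deliver. But newborns do not eat chow, and milk probably carries too little drug. Every Pdgfra-expressing cell that failed to recombine would leave unlabeled descendants, which I would then credit to a second progenitor. I need to dose the pups themselves.

1. I will keep the females on ordinary chow until delivery, because embryonic induction captures additional lineages.
2. At P0, I will weigh each pup and inject doxycycline once, intraperitoneally, at 100 mg/kg. The volume in µL is dose (mg/kg) × weight (g) ÷ concentration (mg/mL). With 10 mg/mL in sterile saline, a 1.4 g pup gets 14 µL. I will use a 30-gauge or finer needle and watch for leaks.
3. The dams will get 625 mg/kg doxycycline chow from P0 until collection at P7. The label will therefore reflect expression during that whole week.
4. I will compare the first litter with undosed pups of the same genotype, which should have only rare red cells.
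5. I will stain for PDGFRα and count the fraction of positive cells carrying tdTomato. That is my efficiency. If it is poor, I will review my injections and then pilot repeat dosing.
6. Only then will I score SM22α, recording both the fraction of labeled cells that express it and the fraction of myofibroblasts that are labeled.

My recommendation hinges on good coverage. Nearly every red cell could be a myofibroblast even if I had missed most of the lineage, so that proportion cannot reassure me. The benefit of injection is reported to be large but has not been quantified, which is another reason to measure efficiency myself. Until it is high, I cannot treat unlabeled myofibroblasts as evidence of another source.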